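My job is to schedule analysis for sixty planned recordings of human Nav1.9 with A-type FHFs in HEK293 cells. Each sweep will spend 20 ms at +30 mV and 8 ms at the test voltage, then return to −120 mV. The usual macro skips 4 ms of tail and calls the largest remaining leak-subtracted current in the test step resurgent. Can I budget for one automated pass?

Taking the biggest value and giving it a single name overstates the target whenever a rival process has time to contribute. Nav1.9 has such a rival. Its FHF-mediated resurgence peaks near 2 ms, but an FHF-independent current, probably window current, accumulates over tens of milliseconds. In long steps, that current can capture the maximum, and subtracting it undercounts resurgence.

Our test step ends at 8 ms, though, before the slow current has developed. The macro will see only 4 to 8 ms, where the fast component dominates. I'll book one automated pass, normalize to each cell's transient peak as usual, and send the values straight to the group comparison.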